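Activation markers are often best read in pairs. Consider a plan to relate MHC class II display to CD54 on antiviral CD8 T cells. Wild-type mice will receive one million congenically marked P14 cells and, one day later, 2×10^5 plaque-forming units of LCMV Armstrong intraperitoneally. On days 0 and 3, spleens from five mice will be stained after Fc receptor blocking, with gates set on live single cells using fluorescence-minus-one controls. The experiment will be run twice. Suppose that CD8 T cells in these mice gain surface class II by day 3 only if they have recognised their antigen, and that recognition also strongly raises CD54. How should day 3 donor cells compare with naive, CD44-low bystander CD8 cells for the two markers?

P14 cells all carry a receptor for the LCMV peptide gp33, and the congenic marker separates them from host cells in the same tube. By day 3 the virus has replicated in the spleen, and most donor cells should have met their antigen. CD44-low bystanders share the inflamed environment but have overwhelmingly not been triggered through their receptors.

Could class II display be peculiar to a million transferred transgenic cells? That number is far above the natural precursor frequency, so it could affect how well the size of the response generalises. To erase this comparison, however, competition would have to keep most donors from seeing antigen, which is unlikely in a spleen at the height of infection. Whether the host's own responders behave identically is a separate question.

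Day 3 donor cells should therefore be higher for both markers, with a class II-positive, CD54-high population that was absent on day 0. Naive bystanders should stay near background for class II and much lower for CD54, even if cytokines raise it a little.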